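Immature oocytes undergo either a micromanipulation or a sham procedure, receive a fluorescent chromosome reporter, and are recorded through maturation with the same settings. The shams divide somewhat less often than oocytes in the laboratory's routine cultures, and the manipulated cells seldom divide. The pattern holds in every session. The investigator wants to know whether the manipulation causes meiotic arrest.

The shams are falling short of routine cultures, which suggests stress from imaging or handling.

**1. Why doesn't recording both groups alike cancel that stress?**

It cancels only if both are equally sensitive. Manipulated oocytes might divide normally in an incubator yet stall under light that most shams tolerate. This would happen in every session, so repetition cannot exclude it. Even healthy shams would leave it possible.

**2. Which experiment answers the investigator's question?**

Divide each batch into four groups: sham and manipulated, each with and without recording. Match the reporter, handling and medium. Count polar bodies in all four at the same hour, and verify segregation on chromosome spreads. Then calculate the sham proportion dividing minus the manipulated proportion under each condition.

**3. What may the investigator conclude?**

Whatever deficit remains in unrecorded cells belongs to the manipulation. If none remains, and the confidence interval excludes a meaningful effect, the failure depends on imaging. For now, the report should say that fewer manipulated oocytes divided during live imaging, possibly because they tolerate it less well.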